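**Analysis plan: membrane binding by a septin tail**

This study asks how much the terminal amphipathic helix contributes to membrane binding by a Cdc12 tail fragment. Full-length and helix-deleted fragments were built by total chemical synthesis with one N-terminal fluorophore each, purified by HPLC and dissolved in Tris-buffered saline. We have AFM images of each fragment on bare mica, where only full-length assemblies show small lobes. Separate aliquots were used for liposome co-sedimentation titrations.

We will compare the fragments directly, as prepared. Membrane-binding proteins recovered from bacteria can bring host lipid with them, and a deletion may then remove both a domain and its cargo. Such preparations need a lipid assay for each construct. Our fragments were made chemically, and the stocks have met neither membranes nor detergent. We therefore plan no extraction or stripping.

1. We will confirm each fragment's mass, purity and concentration from its analytical records, since incomplete synthesis products could distort the comparison.

2. We will flatten all AFM images with the same settings and select particles with one height threshold. The analyst will not know which fragment each image shows.

3. We will record lobe frequency, height and volume. After allowing for tip broadening, we will compare the volume with about 1.2 nm³ per kDa of deleted peptide, multiplied by the number of chains likely to contribute.

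4. We will assign the lobes to the helix region if their size fits and the remaining assembly looks alike in both fragments. If the deletion changes the whole assembly, we will report that change without assigning a position.

5. For each titration point, we will calculate the bound fraction as pellet fluorescence divided by total fluorescence. We will correct for peptide that sediments without liposomes.

6. Where accessible lipid is in large excess, we will fit f = fmax × L / (K + L). Here f is the bound fraction, fmax is its plateau, L is the accessible lipid concentration and K is the apparent dissociation constant.

7. We will report the ratio of mutant K to full-length K, with a confidence interval from independent titrations. If the mutant does not approach saturation, we will give a lower bound.

A ratio clearly above one will be read as evidence that the helix strengthens this fragment's binding to these liposomes.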